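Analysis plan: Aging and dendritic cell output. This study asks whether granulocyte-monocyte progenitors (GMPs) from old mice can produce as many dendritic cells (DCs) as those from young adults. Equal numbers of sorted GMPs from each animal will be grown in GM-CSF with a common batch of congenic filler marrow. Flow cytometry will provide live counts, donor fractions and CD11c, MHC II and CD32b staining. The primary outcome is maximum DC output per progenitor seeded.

Cultures will run for 21 days, with replicate wells counted on days 7, 14, 17 and 21. GMP-derived DCs, mainly CD32b-positive, peak after the second week. The customary one-week endpoint suits monocyte-dendritic cell progenitors and would compare our groups before most of their DCs existed. Yield will be calculated as live cells × donor fraction × CD11c+ MHC II-high fraction among donor cells, divided by GMPs seeded. We will compare each animal's highest yield. The expected timing comes from one laboratory and may differ with age, so both groups will receive the full time course.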